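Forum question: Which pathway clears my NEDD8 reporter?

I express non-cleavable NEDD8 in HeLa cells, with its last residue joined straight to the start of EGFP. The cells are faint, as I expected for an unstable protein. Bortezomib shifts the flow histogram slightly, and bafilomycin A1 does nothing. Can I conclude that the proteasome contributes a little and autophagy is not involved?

Best answer: That conclusion could understate the proteasome's role and miss autophagy altogether. Directly joined NEDD8-EGFP is nearly dark in mammalian cells, so protein can accumulate with little extra signal. Insert a spacer; eight residues can restore fluorescence while preserving fast turnover. Evidence is limited, so check in HeLa. Give 10 µM MLN7243 for two to three hours, then divide the gain in mean fluorescence by the gain in GFP band intensity. Compare with a known fluorescent, destabilized GFP on the same blot, and redesign if yours is severalfold dimmer. Confirm negative bafilomycin results by blotting.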